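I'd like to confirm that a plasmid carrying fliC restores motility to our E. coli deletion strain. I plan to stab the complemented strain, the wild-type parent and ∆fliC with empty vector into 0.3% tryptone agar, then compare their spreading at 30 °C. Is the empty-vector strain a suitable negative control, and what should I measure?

Yes, it is the right control. Non-swimming ∆fliC cells make a poor baseline when loaded in liquid around an agarose plug in a shallow chamber, because they are missing beside its edge. You are stabbing them directly into the gel, so they show what growth without swimming looks like.

Inoculate equal amounts into plates from one batch, incubate them together, and measure diameters before the wild-type halo reaches the rim. Score spreading beyond the compact empty-vector growth as restored motility, using the parent to judge how complete the rescue is.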